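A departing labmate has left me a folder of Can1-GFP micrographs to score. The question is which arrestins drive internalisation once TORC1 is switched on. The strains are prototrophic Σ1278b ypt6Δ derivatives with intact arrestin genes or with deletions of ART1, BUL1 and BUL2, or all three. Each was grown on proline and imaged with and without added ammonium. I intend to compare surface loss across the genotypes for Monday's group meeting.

The stimulus here was ammonium, which suits proline-grown cells. Had it been cycloheximide, Can1 could have gone inside independently of Art1 and Bul1/2, leaving the deletions uninformative. Ammonium acts through Bul1/2, and ypt6Δ keeps the internalised protein from returning to the surface. I can therefore score the folder as intended. I'll divide each cell's mean membrane signal by its mean internal signal and compare stimulated with unstimulated cultures. A deletion that prevents the ratio from dropping marks the required adaptors, and that is what I'll present.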